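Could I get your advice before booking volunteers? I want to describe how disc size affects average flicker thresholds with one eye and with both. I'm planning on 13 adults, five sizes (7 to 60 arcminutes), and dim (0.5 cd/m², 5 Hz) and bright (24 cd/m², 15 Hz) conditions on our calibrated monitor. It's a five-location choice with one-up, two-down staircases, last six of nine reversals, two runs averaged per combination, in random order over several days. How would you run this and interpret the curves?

Let's start with the workload. Five sizes, two light conditions, two viewing modes and two runs give us 40 runs per person, which fits over several days. Our staircase targets about 71% correct, comfortably above the 20% guessing rate, and dropping three reversals removes most of the initial descent.

Could we run out of contrast with the smallest dim disc? That is our hardest stimulus, but thresholds would have to approach full modulation before the curve was clipped. At 0.5 cd/m², 5 Hz is well below flicker fusion, so we expect high but generally measurable thresholds. Practice runs will reveal any exceptions.

We also change luminance and frequency together. That would matter if we wanted to attribute a difference to luminance alone, but our size and eye comparisons sit within each condition, so they remain valid.

So we can book the volunteers and run this as planned. We fix viewing distance, use the appropriate optical correction, allow adaptation before each light block, and match the disc's mean luminance to the background. We keep the same eye for monocular runs and, if locations differ in eccentricity, track their thresholds separately. Then we plot mean log threshold against log area. We expect thresholds to fall with size and then flatten: a slope near −1 indicates complete spatial summation, around −0.5 partial summation, and near zero little further benefit. The binocular curve should lie lower, with a monocular-to-binocular threshold ratio of roughly 1.4 to 1.7. Parallel curves mean a constant proportional benefit from the second eye, while a changing gap means that benefit depends on size.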